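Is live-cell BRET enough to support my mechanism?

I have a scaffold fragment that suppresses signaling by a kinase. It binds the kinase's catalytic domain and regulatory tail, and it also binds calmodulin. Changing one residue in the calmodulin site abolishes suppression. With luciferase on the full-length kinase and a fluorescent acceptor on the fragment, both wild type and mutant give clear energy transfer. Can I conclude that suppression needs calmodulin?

You cannot conclude that yet. BRET reports proximity, and a fragment hanging on by the tail can stay close enough to give a signal after it has let go of the catalytic domain. That loss could itself explain why signaling returns.

The essential experiment is to make each contact work alone. Build luciferase fusions lacking one binding region at a time, and run them beside the full-length kinase against both versions of your fragment. Match donor and acceptor expression, check localization, and include a nonbinding acceptor as background. Compare mutant with wild type within each kinase construct, since deletions change the geometry of the tags. If wild type gives no specific signal with a deletion, that construct cannot answer the question.

Use the same fragment in the BRET and signaling assays, tag included. A smaller domain might tolerate a mutation that damages your actual inhibitor.

Then work out what suppression requires:

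1. Disable each kinase-binding site on the fragment in turn and measure signaling. If suppression survives, that contact is dispensable, although the remaining one could still be doing the work without calmodulin.
2. Shorten the fragment, scoring every piece for kinase binding, calmodulin binding and suppression. A piece that suppresses without binding calmodulin argues against simple calmodulin titration, but does not rule out a contribution in the longer fragment.
3. Remove the suspected docking region from the kinase and see whether it escapes suppression. This works only if the altered kinase retains measurable activity in a matched background.
4. Check an unrelated calmodulin-dependent response for general disruption.

You can reasonably credit calmodulin only if the mutant keeps each kinase contact on its own. If one signal drops to background, confirm the loss by pull-down and report that calmodulin binding, that contact, or both may be needed. Your present data show that the residue matters and leave the mechanism open.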